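A cell biologist who sees one plasmid's marker glowing tends to suppose that the other plasmids in the mixture are working too. Often they aren't all detectably expressed, even though cells take up abundant DNA. The reason is unknown.

Brain anatomists can be similarly optimistic. They trace young mouse neurons that send axons to lower brain regions, and put the unmarked ones in another class. Small injections overlook the earliest-born cells, which land in the wrong class. Both habits mistake applying a tool for reaching everyone.

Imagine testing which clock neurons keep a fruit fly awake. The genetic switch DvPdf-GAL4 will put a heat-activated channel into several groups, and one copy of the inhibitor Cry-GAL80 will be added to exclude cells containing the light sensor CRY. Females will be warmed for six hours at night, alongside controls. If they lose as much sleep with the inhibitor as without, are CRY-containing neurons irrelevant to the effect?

That inference also needs complete coverage. An inhibitor can be present without working, like those plasmids, or skip a subgroup, like that tracer. The skipped neurons could sustain wakefulness while being declared irrelevant.

With this pairing, some are skipped. Two CRY-containing evening cells per hemisphere are switched off, but four small neurons making the peptide PDF stay on despite their CRY, probably because inhibitor is scarce relative to GAL4. The CRY-negative cells apparently stay on too. Image the exact genotype with a fluorescent reporter and PDF staining, beside inhibitor-free siblings. Then add Pdf-GAL80, confirm that the PDF cells go dark, and repeat the warming before ruling them out.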